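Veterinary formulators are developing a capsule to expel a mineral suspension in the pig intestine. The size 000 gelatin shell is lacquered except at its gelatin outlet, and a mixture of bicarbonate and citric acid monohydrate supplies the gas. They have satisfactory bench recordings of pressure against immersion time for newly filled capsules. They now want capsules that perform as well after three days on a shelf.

Question 1. Would thoroughly drying the acid be enough to preserve performance?

No. It would probably cut burst pressure by more than half, even in new capsules. Two processes appear to compete after immersion: gas raises the pressure while water weakens the outlet. As little water penetrates the lacquer, the acid's water of crystallization helps set the pace of gas production. Taking it out postpones the burst until the gelatin is weaker. Capsules assembled in humid air can also still deteriorate.

Question 2. What should they do if only pressure must be maintained?

They should use undried acid and lower the humidity of the workspace to 15–19%. There they should mix bicarbonate and acid in a 1.2:1 mass ratio, put about 420 mg in each shell, secure the seam with UV-curing glue, and heat-seal the capsules in foil. The pouches belong at room temperature without desiccant, because cold or overdried shells become brittle. Stored capsules should fire later but about as forcefully.

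Question 3. What if timing must be maintained too, and how is either version checked?

They should add vacuum drying of the acid, at 55 °C over three nights, and guard the outlet while gas accumulates. First they exchange the lacquer around the powder for a polyurethane that passes more water. Next comes the essential step of dipping body and outlet three times in a 7% ethanolic solution of enteric polymer soluble above pH 5.5. Capsules then spend 30 minutes in simulated gastric fluid before entering intestinal fluid. About an hour in acid can rupture them, which matters because a pig's stomach may retain them longer.

These recipes have only limited bench support. At least five fresh and five stored capsules should be compared for lag, slope, failure position and absolute pressure against the requirement, with assembly humidity noted. Lumpy powder and holed walls suggest premature reaction, while intact walls and a prolonged lag suggest too little water.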